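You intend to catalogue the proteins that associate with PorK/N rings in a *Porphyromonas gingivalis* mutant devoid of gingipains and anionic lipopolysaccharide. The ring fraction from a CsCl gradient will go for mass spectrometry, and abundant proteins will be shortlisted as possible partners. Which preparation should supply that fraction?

The usual choice, a needle-complex protocol with lysozyme before lysis, leaves mainly OmpA-like proteins in at least one such mutant, so contaminants would head your shortlist. Rings predominate there if you lyse with detergent first, clarify and collect a high-speed pellet for digestion. Give it 15 min at 37 °C with 0.5 mg/mL lysozyme in buffer containing 1% dodecyl maltoside, 500 mM NaCl and 5 mM EDTA, then re-pellet before the gradient. PorL and PorM are not recovered, so absence does not exclude a partner. Build the shortlist from this washed material, and test each candidate independently.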